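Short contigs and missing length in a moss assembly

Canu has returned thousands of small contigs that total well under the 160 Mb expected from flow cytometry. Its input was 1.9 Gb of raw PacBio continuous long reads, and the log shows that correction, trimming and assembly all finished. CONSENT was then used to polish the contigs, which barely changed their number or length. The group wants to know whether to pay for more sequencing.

Canu can produce a short, shattered assembly when CONSENT-corrected reads are supplied in place of its own correction. Here Canu received raw reads and ran all three stages. CONSENT touched only the finished contigs, so that cause is absent, and restarting from the same reads would simply repeat the job.

Proceed with the ordinary coverage diagnosis.

1. Divide sequenced bases by genome size. Here, 1.9 Gb over 160 Mb is about 12x, which is low for noisy long reads. Many regions will have too few overlapping reads to be corrected and joined.
2. Look in Canu's report for the read lengths and the coverage left after correction and trimming. If the reads are short, prepare a new library from longer DNA.
3. Screen for bacterial and organelle reads, which make the true nuclear coverage lower still.
4. Sequence to about 40x, or 6.4 Gb altogether. That requires roughly 4.5 Gb more, plus an allowance for non-nuclear reads.

Then pool the old and new raw reads, run Canu in full and polish as before.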